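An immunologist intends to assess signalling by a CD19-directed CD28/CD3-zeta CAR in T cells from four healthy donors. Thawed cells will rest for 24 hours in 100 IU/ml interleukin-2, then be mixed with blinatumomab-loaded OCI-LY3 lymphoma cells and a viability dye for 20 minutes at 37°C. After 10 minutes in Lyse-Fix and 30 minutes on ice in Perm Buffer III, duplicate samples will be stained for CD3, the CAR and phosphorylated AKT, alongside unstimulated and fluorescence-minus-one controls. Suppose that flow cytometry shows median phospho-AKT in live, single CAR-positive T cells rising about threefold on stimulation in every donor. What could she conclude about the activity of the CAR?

Each CAR-positive cell has two routes to AKT here. The CAR can bind CD19 on the lymphoma cell, while blinatumomab bridges that same antigen to the T cell's own CD3 complex. Both activate PI3K within minutes, so sampling at 20 minutes cannot separate them.

The second route would have to be negligible for the rise to be credited to the CAR. As rough estimates, a T cell carries tens of thousands of TCR/CD3 complexes, and a target carries thousands to tens of thousands of CD19 molecules. Even 10% loading supplies hundreds to thousands of bridges, whereas tens to hundreds can trigger signalling. Blinatumomab could therefore produce the entire threefold rise. Heavier loading may also reduce the CD19 available to the CAR through competition.

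Interleukin-2 also activates AKT, but the unstimulated cells share that exposure. It may raise the baseline and compress the fold change, but it does not explain the rise.

She can conclude that CAR-positive T cells phosphorylate AKT in response to blinatumomab-loaded targets, but not that the CAR is active. A signalling-dead CAR could give the same result in all four donors, with normal unstimulated and fluorescence-minus-one controls. Any CAR-negative T cells in the existing tubes offer a first check and will probably respond too. The decisive experiment uses OCI-LY3 without blinatumomab, comparing CAR-positive cells with untransduced or signalling-dead controls, ideally alongside CD19-negative targets. The loaded targets then serve as a positive control.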